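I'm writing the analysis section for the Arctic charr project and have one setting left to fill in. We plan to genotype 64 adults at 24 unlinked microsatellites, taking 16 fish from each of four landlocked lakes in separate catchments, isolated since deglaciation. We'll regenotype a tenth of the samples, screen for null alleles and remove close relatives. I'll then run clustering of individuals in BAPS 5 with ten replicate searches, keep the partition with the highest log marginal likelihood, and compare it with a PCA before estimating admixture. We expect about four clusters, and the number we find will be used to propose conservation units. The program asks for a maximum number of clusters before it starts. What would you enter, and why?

BAPS treats this number as a ceiling and searches for the best partition at or below it. Entering four would therefore let you find fewer groups than you expect, but never more. That matters for charr, because a single lake can hold reproductively separate morphs. A ceiling of four could force two real populations together while appearing to confirm one unit per lake, and all ten searches would share that restriction.

Raising the ceiling helps until it sits comfortably above the number the data support. Beyond that, you should mostly get the same answer more slowly, because the marginal likelihood already penalizes unnecessary groups. Even two populations in every lake would make only eight, and three would make twelve. By then you would have about five fish per group, so sampling would limit you more than the setting would. I see little to gain from approaching 64.

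The possible cost of a generous ceiling is that families or faulty genotypes get small clusters of their own. You are already removing relatives, screening for null alleles and regenotyping, and the PCA gives you a separate view of any odd group. Linkage should not create clusters with these loci, and a continuous geographic gradient being cut into artificial pieces is unlikely among lakes isolated for so long. I expect strong differences between lakes and am fairly confident that you will recover them, although 16 fish could miss a rare morph.

I would enter 20 for each of the ten searches and keep the rest of your plan. Your text could read, "Individuals were clustered in BAPS 5 using ten replicate searches with an upper bound of 20 clusters, chosen to allow for structure within lakes, and the partition with the highest log marginal likelihood was retained." In the unlikely event that the best partition reaches that bound, raise it and rerun before proposing conservation units.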